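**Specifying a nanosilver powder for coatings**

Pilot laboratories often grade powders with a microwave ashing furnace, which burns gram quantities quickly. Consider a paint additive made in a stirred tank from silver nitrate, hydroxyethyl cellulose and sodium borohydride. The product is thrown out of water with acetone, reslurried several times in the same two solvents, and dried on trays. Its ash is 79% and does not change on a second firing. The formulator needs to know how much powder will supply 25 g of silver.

Ash includes everything that neither burns nor evaporates, and this process offers two candidates. One is silver. The other is sodium borate, the end product of the reducing agent. Its low solubility in acetone-rich mixtures lets it follow the particles through successive slurries, and the furnace merely dehydrates it. The powder therefore contains no more than 79% silver and may contain appreciably less.

The charge should rest on an assay specific to the element, with diffraction used to explain any discrepancy.

1. **Assay the metal.** Digest an accurately weighed sample in nitric acid and determine silver by thiocyanate titration or plasma emission. The required charge is 25 g divided by the resulting mass fraction.

2. **Reconcile the figures.** Equal assay and ash values support an all-silver ash. Excess ash should prompt determination of sodium and boron. Weight lost below about 200 °C may signal a hydrate, although a stable weight does not clear the powder.

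3. **Identify the phases.** Scan unfired material from roughly 5 to 90° 2θ with copper X-rays. Silver has no reflection before about 38°, so borates are most easily seen at lower angles.

4. **Apportion the ash.** Refine all crystalline phases by the Rietveld method. For silver and the borate hydrate tincalconite, at weight fractions S and T, the powder's silver fraction is approximately A × S / (S + 0.69T). Here A is the ash fraction, and tincalconite keeps 0.69 of its mass when fired. Refinement excludes polymer and noncrystalline borate, and absorption can depress the silver figure.

5. **Purify if required.** Centrifuge or ultrafilter using only water, then repeat the assay. Otherwise, a coating that simply dries should be expected to keep the salt.

Borate on the order of a fifth of the crystalline matter is possible, but data are too sparse to call this typical. Each lot needs its own determination.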